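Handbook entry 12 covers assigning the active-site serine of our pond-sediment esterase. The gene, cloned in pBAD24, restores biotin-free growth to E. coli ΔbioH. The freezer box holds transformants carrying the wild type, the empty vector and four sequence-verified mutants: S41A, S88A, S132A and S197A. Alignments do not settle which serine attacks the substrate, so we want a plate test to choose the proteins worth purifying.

1. **Decide on glycerol plates without arabinose.** A few hundred biotin molecules satisfy a cell, so even the nucleophile mutant may grow when induced.
2. Use M9 agar with 0.2% glycerol, 0.05% vitamin-free Casamino acids, ampicillin and 0.1 U/mL avidin. Glycerol allows basal expression, and avidin traps contaminating biotin.
3. Streak all six strains on this and two companion plates. One adds 0.02% arabinose to expose residual activity. The other replaces avidin with biotin to check viability.
4. Require good wild-type growth and none from the vector, or the scores mean nothing. If necessary, add the minimum arabinose that supports the wild type.
5. Shortlist mutants that grow only when induced, since this fits loss of the nucleophile. Include those failing both selective plates, because rescue has little documentation and may not occur here.
6. If all four grow uninduced, reduce expression with glucose or a lower-copy vector and recheck the wild type. Basal expression may still be excessive.
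7. Assay purified candidates beside the wild type from 3 to 100 nM. Unstable proteins mimic catalytic mutants on plates, and one high concentration can conceal a defect.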